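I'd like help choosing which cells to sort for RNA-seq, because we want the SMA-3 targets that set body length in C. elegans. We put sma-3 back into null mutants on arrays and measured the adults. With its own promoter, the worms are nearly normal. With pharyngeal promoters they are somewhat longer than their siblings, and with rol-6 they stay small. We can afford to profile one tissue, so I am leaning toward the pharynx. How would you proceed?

Hold off on sorting, because you have not excluded the hypodermis. The collagen promoters rol-6 and dpy-7 can be active there yet give no Smad rescue alone. Make elt-3::sma-3 lines, expecting partial rescue. Also inject your pharyngeal constructs with and without rol-6::sma-3. For several lines each, calculate percentage gain as 100 × (transgenic mean length / non-transgenic sibling mean − 1). If elt-3 rescues or the mixture adds length, sequencing only pharynx could miss relevant targets. Labs disagree about these promoters, so let your own measurements decide what you sort.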